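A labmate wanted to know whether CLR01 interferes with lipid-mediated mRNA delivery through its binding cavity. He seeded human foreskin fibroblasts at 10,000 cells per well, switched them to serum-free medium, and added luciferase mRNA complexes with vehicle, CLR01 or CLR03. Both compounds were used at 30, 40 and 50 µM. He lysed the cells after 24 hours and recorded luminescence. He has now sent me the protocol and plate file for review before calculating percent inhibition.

Most people would start by dividing each CLR01 reading by its CLR03 partner. That works only if the analogue is harmless at those doses. In serum-free foreskin fibroblasts, a day with CLR03 above 16.7 µM can reduce MTT viability, even though 50 µM CLR01 is tolerated. All his control wells fall in the doubtful range.

The quotient is approximately r/v, where r is the fraction of vehicle signal left by CLR01 and v is the fraction of cells left by CLR03. If the control removed a fifth of the cells, a real 40% inhibition would appear as 25%. I recommend the following repeat.

1. He should titrate each compound for 24 hours at the same density and in the same medium, including the delivery reagent. Several doses should lie between 15 and 50 µM. Nuclear counts should accompany MTT, which reflects metabolism. The evidence on where toxicity begins is thin, so his 30 µM dose may yet pass.
2. He should set two independent upper limits using a criterion written down in advance, such as 90% of vehicle viability. Without that pilot, CLR03 should go no higher than 16.7 µM.
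3. He should add equal, tolerated doses of both compounds, such as 7.5 and 15 µM, and base the specificity claim on those.
4. He should express the higher CLR01 doses relative to vehicle and measure viability on a sister plate. Low-dose CLR03 does not control for them. If delivery falls only at high doses, he must report that cavity dependence was not tested.
5. He should confirm that CLR03 leaves both cell number and luminescence near vehicle levels, and reduce the dose if both decline. Calculating light per cell is insufficient, because stressed survivors may handle mRNA differently.

Serum is no easy remedy, as 20% fetal calf serum eliminates CLR01's antiviral activity and could mask its action here. Any change of cells, medium, duration or batch calls for a fresh titration. Should CLR03 prove harmless through 50 µM, his original pairings are valid.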